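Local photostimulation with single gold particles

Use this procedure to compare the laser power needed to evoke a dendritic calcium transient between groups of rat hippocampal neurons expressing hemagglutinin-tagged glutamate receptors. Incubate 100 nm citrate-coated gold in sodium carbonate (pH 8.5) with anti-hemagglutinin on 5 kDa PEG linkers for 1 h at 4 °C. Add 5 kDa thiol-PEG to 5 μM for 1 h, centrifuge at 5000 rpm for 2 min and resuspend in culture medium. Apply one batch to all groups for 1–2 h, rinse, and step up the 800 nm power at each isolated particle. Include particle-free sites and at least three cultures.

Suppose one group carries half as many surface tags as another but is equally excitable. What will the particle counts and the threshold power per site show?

The group with half the tags should bind fewer particles, roughly half as many if labelling is proportional to tag density, but show the same threshold per site. Tags determine how often a particle attaches, while the particle and local excitability determine the power needed.

Clumping could distort this, because gold aggregates absorb more strongly at 800 nm and would lower thresholds. However, the PEG coat is applied before the brief spin and transfer to medium, and it protects well against salt-induced aggregation. Both groups also receive one batch, so occasional doublets would add similar scatter to each. Expect fewer particles, overlapping threshold distributions and no response at particle-free sites at those powers.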